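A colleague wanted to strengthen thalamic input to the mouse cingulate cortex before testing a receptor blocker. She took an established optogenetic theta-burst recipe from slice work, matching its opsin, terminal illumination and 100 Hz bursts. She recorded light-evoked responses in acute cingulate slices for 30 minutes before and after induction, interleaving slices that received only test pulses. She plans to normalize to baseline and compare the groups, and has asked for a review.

Her plan is sound. A borrowed recipe becomes a concern when it moves from slices into awake animals, where it may work well or do almost nothing. In the awake mouse's orbitofrontal projection to dorsomedial striatum, for example, theta-burst and 5 Hz stimulation can leave responses near control levels, while minutes at 60 Hz strongly depress them. That evidence is limited and labs report mixed outcomes, so anyone making such a move should first compare several protocols in their own animals.

She, however, recorded in acute slices, with the pathway, opsin and illumination for which the recipe was established. Nothing has been carried into a new preparation, and a protocol screen is unnecessary.

She should express each response as 100 × amplitude / mean baseline amplitude, average slices within each mouse and condition, and subtract the control change from the theta-burst change. That difference, with its confidence interval, will show how much potentiation she obtained. She can then proceed to the blocker as planned.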